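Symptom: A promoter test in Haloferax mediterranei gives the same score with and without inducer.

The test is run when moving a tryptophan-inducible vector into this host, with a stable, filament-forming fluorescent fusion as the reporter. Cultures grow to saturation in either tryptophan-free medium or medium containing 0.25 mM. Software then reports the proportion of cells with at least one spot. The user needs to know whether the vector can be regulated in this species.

Remedy: Rescore the cells by spot brightness, size and number before rejecting the vector. Use one acquisition setting that spans at least a tenfold intensity range without saturation. Also plot mean cell intensity minus background on a log scale, alongside a plasmid-free control.

Likely cause: In H. volcanii, this kind of promoter leaks once growth stops. A small amount of self-assembling protein is probably enough to trigger a spot detector, so a cell with a few weak specks scores the same as one with a single focus ten times brighter.

Confirmation: Transfer each culture to fresh medium of the same composition and examine it at 0, 6, 12 and 18 hours. Weak specks that are gone after roughly 12 hours point to stationary-phase leak. Large, bright foci that outlast regrowth suggest inclusion bodies.

Prevention: Keep precultures free of tryptophan, which requires a strain with trpA. Split at dilution, induce one half with no more than 0.25 mM, and compare after 12 to 18 hours.

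Limits: The ratio and timing derive from one H. volcanii fusion, so measure both in your host.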